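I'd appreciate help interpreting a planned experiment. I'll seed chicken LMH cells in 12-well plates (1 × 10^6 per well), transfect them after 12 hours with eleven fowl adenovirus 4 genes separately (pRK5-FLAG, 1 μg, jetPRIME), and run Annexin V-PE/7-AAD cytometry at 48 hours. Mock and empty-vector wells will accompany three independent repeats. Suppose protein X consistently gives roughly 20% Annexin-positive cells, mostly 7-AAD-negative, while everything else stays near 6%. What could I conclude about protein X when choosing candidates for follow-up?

The rise from 6% to 20% is about threefold, or 14 percentage points. If roughly 30–60% of cells take up plasmid, that means about a quarter to a half of transfected cells are responding. Their exclusion of 7-AAD fits early apoptosis better than membrane rupture.

Crowding deserves a thought, since a million cells on about 3.8 cm² will be near confluence and have 60 hours to deplete the medium. However, mock and empty-vector wells share those conditions and stay near 6%, so neither starvation nor transfection toxicity explains the difference.

The plasmid might also make more protein X than infection does. That would matter most if the protein were normally scarce, but it is a late core protein precursor, made abundantly from replicated viral genomes. Ten other constructs staying at baseline also argues against a general expression burden, although their levels will vary. Dose limits what you can say about infection, but doesn't change your choice of candidate.

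You could conclude that protein X expression is sufficient to induce an apoptosis-like response in LMH cells, very probably true apoptosis, and make it your lead candidate. Follow up with caspase activation and inhibitor rescue, and check FLAG expression before treating the other ten as negative.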